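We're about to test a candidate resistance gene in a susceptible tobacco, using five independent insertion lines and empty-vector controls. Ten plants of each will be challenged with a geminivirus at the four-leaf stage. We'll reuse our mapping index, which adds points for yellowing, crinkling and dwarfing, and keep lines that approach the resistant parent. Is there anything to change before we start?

Most people would ask about insertion-site effects, but five independent lines let you recognise those.

I would change the index, because adding a responsive measure to unresponsive ones makes a strong effect look feeble. Thawed cartilage beads, for instance, can lose their whole surface layer of cells and still show high viability, since the interior outnumbers it.

Your crinkling and dwarfing points could likewise swamp a fall in yellowing, and every line would miss your cutoff. A single gene in Arabidopsis can suppress one symptom and reduce viral DNA at least tenfold while hardly touching another. I can only suspect this in tobacco, so plot the symptoms individually to find out.

Record three blind scores of 1 to 5 per plant, at about 10, 14 and 28 days, adjusting to disease progress. Test each against the empty-vector controls, with correction for multiple comparisons, and add qPCR on young tissue. Drop the requirement to resemble the resistant parent, and keep lines that reproducibly show less virus with at least one symptom reduced.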